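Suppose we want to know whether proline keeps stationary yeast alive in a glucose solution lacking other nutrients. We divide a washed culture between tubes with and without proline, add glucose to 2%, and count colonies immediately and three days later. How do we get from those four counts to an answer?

Each tube yields a surviving fraction, S = final count / initial count. Both fractions depend on the glucose concentration g, so protection does too:

P(g) = log10 S_proline(g) − log10 S_control(g).

Our four counts supply only P(110), with g in mM. Let L be the lowest concentration at which control killing reaches its plateau. Because S_control(L) ≈ S_control(110), subtraction gives:

P(L) − P(110) ≈ log10[S_proline(L) / S_proline(110)].

The control terms cancel, and nothing forces the remainder to be zero. Equal killing therefore does not imply equal rescue. For concentrated proline, the gap can be around three logs, although its mechanism is unsettled and its size needs checking in each strain.

Below L, there is less death to prevent. Above L, we gain no killing and may lose rescue. It follows that we should test at L.

Locate it by titrating from 0 to 110 mM, sampling closely around 10 mM and keeping plates countable. Then test about 1, 10 and 110 mM proline at both glucose doses, verifying that sugar remains. Estimate P(L), P(110) and their difference with confidence intervals.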